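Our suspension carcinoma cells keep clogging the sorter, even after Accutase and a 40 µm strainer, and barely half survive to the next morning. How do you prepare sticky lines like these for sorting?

Suspect DNA from dying cells, which glues them back together after straining. Treat with DNase I at 100 µg/mL for 15 minutes at room temperature, then sort in calcium-free HBSS with 1% BSA, 25 mM HEPES, 25 µg/mL DNase and 2 to 5 mM magnesium chloride. If clumps persist, adhesion is likelier, so try 2 mM EDTA instead, as it inhibits DNase.

Use log-phase cells at 2 to 5 million per mL, add a viability dye, and strain immediately before loading. Ask for a 100 µm nozzle at about 20 psi, or 130 µm for large cells, with a low flow rate.

Collect into medium with 20 to 50% serum and replate densely in half-conditioned medium. An unsorted aliquot plated alongside will show whether preparation or sorting is killing them.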